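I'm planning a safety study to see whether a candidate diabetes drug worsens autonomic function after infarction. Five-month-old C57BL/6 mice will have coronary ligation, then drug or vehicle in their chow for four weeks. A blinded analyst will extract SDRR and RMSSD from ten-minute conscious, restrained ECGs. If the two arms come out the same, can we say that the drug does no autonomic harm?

Your claim would rest on a number failing to go down, so ask how much lower it could have gone. Once a readout is near its floor, harmless and harmful treatments give much the same value.

Under restraint, even healthy C57BL/6 mice have very little heart rate variability, probably owing to sympathetic predominance. An infarct covering some 40% of the ventricular circumference can fail to lower it. Further damage from your drug could be equally invisible, and you would call it safe without having tested it.

Pick a background by its variability on your rig. C57BL/6 × 129 F1 hybrids can begin three to four times higher, with a 60–80% decline after infarction. Not every lab finds the same pattern, so compare ten-minute baselines from both backgrounds before any surgery. Record again ten minutes after intraperitoneal atropine (0.5 mg/kg) plus propranolol (1 mg/kg), which should erase the gap if it is autonomic.

Your question has a further difficulty, because infarcted hybrids end up about as low as C57BL/6. Include sham hybrids on drug and on vehicle, where harm has room to show. Claim no worsening after infarction only if blockade shows that infarcted vehicle mice can still drop measurably in SDRR as well as RMSSD, since blockade roughly halves RMSSD even in C57BL/6. For the ligated arms, expect roughly half to die, and order two females or 2.5 males per survivor.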